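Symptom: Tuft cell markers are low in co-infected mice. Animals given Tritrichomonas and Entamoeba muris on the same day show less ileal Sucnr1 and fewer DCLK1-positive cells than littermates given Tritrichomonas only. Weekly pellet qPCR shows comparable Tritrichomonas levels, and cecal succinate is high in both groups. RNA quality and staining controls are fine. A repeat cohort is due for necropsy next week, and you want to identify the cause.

The usual response is to treat the matching pellets and succinate as proof of equal stimulation and start looking for immune suppression. Neither reading establishes that. Cecal Tritrichomonas can decline while shedding holds up, and succinate follows burden only loosely, even in clarified supernatant.

Remedy: At necropsy, take cecal contents, feces and distal ileum from each mouse, including uninfected and singly infected controls. Do not substitute ileal contents, where qPCR often fails or scatters widely. Extract DNA from roughly 150 mg, with bead-beating on either side of five minutes at 95°C, and quantify ribosomal DNA copies against an amplicon standard.

Graph Sucnr1 against cecal copies, which are the measure that tracks tuft transcripts, and make a second graph for feces. Then model expression on cecal copies, group and sex. One line through both groups favors reduced burden, whereas an offset at similar burdens points to something more.

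Caution: This rests on limited, correlational evidence, so let your own plots decide. Until you have them, list reduced cecal burden as the leading untested explanation.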